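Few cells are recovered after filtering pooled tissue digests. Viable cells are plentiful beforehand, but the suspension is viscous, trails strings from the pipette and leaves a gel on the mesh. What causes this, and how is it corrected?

The gel is almost certainly DNA from lysed cells, which traps live cells and holds them on the mesh.

Add DNase I at about 0.1 mg/mL during digestion and again to the pooled suspension. It needs magnesium and calcium, so use an EDTA-free buffer with about 5 mM and 1 mM respectively. Allow 5 to 10 minutes at room temperature or 37°C, mixing gently, since vortexing damages the enzyme. Once the strings disappear, dilute and filter through a prewetted 100 µm strainer, then a finer one if needed.

If it stays stringy, try fresh DNase and a larger volume. Quenching each digest promptly and pipetting gently will limit further lysis.

Keep any clogged strainers, because soaking the gel in DNase straight away often recovers many cells.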